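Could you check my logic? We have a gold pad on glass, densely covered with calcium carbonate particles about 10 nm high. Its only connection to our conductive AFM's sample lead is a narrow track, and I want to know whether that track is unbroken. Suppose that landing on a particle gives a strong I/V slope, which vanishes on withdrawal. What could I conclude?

You would be reading current across a tiny gap, where it needn't have passed through the object in between. Unexplained leakage can make insulating particles look conductive at tip heights up to roughly 20 nm. Labs disagree on that limit, so anyone claiming that the particles conduct must check it with insulating and conducting references.

Your question, however, concerns the track. Whether charge gets from tip to pad through the carbonate or by leakage, it must then travel along the track to complete the circuit. Run the sweep as planned, and take a strong slope as showing that the pad is connected.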